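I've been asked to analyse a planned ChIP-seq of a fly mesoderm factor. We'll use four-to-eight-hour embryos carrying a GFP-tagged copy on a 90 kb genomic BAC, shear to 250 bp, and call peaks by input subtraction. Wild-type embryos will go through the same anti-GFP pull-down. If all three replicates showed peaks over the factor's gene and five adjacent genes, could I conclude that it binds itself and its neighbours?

The obvious worry is antibody cross-reaction, but the wild-type pull-down covers that.

What bothers me more is that I'd be holding every region to one threshold when one region supplies extra material. Any score that climbs with abundance can make plentiful things look special. Microscopists meet this when a scarce membrane protein images as scattered dots: noise probably lowers its correlation with a marker, so simply having more protein can look like closer association.

My plentiful thing is the BAC's DNA. Wherever it's inserted, its reads align to the native locus, neighbours included. If extra copies multiply both ChIP and input by 1.5, their difference also grows by 1.5, probably lifting background over the threshold. Wild-type embryos lack those copies, and every tagged replicate has them. I could end up reporting six false targets, reproducibly.

So no, I couldn't conclude that. Suspect peaks can fill a BAC's entire source interval despite input and untagged controls. I'll get the clone's full coordinates and set aside every call inside them, however significant. Then I'll derive the motif from the other peaks and check how often random windows in the interval match it. A peak comes back only with independent support, such as a strong, uncommon match near a distinct summit. The rest stay unresolved, even at the factor's own gene.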